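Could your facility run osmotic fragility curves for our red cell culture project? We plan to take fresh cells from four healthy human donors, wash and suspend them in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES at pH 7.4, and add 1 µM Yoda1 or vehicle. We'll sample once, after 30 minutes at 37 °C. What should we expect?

A single early sample always makes us check where its timing came from, since a slow response can be mistaken for none. Leaves engineered to make bioplastic, for instance, can look inactive if harvested when a quicker fluorescent reporter peaks.

That mistake requires a system slower than the one that set the schedule. Red cells in RPMI/Albumax are such a system: probably because calcium is low, your dose leaves their curves overlapping vehicle for about 3 hours, and dehydration appears only at around 6. Yours, however, will be treated in saline with 2 mM calcium, the very condition in which half an hour suffices.

Expect the treated curves to shift toward lower tonicity. Keep your single time point and send the paired tubes. We'll report the tonicity giving half-maximal lysis, treated minus vehicle, which should be negative.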